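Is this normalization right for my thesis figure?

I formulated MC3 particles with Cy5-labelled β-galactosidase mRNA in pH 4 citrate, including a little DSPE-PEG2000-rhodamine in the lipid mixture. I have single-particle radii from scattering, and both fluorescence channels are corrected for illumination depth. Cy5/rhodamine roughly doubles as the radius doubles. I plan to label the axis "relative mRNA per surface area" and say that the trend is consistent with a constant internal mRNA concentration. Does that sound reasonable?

Your rhodamine is attached to a PEG-lipid, and that makes your reading the right one. The hydrophilic PEG chain favours the particle's exterior, so this label is expected to report area even when it is present during mixing.

The case that causes trouble is premixed Rhod-DOPE. That anionic phospholipid tends to scale with volume in MC3 particles, probably because it is drawn inside with the RNA while the ionizable lipid is positively charged. It gives a nearly size-independent cargo/dye ratio that cannot be read as cargo per area. You haven't used that lipid, and sharing its fluorophore is no reason to change your analysis.

Go ahead and divide Cy5 by rhodamine for each particle, then plot the result against radius. At constant concentration, mRNA grows as r³ and surface label as r², so their ratio grows as r. Twice the radius gives twice the ratio, as you see. Keep both the axis label and the conclusion, and give the full name of the labelled lipid in the caption.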